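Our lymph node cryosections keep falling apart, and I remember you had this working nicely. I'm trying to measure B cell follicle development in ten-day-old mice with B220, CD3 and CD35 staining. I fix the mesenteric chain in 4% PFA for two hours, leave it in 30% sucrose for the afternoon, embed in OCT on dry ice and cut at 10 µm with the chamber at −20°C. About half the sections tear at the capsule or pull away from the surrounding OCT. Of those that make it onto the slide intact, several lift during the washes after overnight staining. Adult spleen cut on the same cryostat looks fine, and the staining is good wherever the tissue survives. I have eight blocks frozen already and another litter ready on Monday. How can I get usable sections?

The likeliest problem is incomplete cryoprotection, made worse by mesenteric fat and a film of sucrose that stops OCT bonding to the capsule. The lifting is probably a separate adhesion problem. Since your staining works, keep the fixation and change the following on Monday:

- Trim the fat under a dissecting scope without nicking the capsule. Fat stays soft at −20°C and drags, which would explain why spleen cuts well.
- Wash out the PFA with three PBS changes, then leave the nodes in 30% sucrose overnight at 4°C. Fatty tissue may never sink, so go by time.
- Blot off the sucrose, give them an hour in 1:1 OCT and 30% sucrose, then 20 to 30 minutes in pure OCT.
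- Embed in fresh OCT and freeze in isopentane chilled on dry ice, which is faster and more even.

Your eight blocks are worth trying first. Equilibrate one in the chamber for 30 minutes, fit a fresh blade and cut slowly at 12 to 14 µm. If the fat smears, go down to about −25°C. If the tissue shatters, warm to about −17°C. A clean gap around the node points to the sucrose film, which temperature won't fix. For those blocks, use tape transfer, or thaw one, rinse it, and take it through overnight sucrose and embedding again, accepting some loss of morphology.

To stop the lifting, collect on fresh Superfrost Plus slides and dry for at least an hour at room temperature. Wash by pipetting buffer gently inside a hydrophobic ring with the slide flat, keep detergent at 0.1% or less, and incubate in a humid box. If sections still lift, move to chrome alum gelatin slides. You can test this on spare sections before Monday.

For the measurements, use one thickness across groups and sample several levels per node. Follicles are only just organizing at ten days, so a single section can easily miss a small CD35+ network.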